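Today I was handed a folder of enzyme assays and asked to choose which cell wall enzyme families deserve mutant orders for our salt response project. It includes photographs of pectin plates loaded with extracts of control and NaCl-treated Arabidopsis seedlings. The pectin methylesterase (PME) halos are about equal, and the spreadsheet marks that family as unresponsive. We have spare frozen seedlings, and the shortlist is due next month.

Keep PME on the shortlist until it has been assayed with salt present. That is my advice, because these photographs show only what the extracts do under common conditions. Salt apparently makes existing PME work faster, so I could discard a relevant family merely because its abundance stays constant.

I need three independent extracts, made with 500 mM KCl to keep NaCl out of the controls. Each will go onto a plain gel and one supplemented with 100 mM NaCl, at 5 µg protein per well in equal volumes, beside boiled controls. I will incubate overnight at 37°C, stain with ruthenium red, and compare each extract with itself.

I also need evidence from the plant, so I will probe wall pectin from both groups with 2F4 and LM18. If salt enlarges the halos and treated walls are less methylesterified, PME earns its place. Reduced de-esterification in fresh seedlings co-treated with the inhibitor epigallocatechin gallate would strengthen the case.

None of this identifies an isoform, so choosing individual mutants will take other evidence.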